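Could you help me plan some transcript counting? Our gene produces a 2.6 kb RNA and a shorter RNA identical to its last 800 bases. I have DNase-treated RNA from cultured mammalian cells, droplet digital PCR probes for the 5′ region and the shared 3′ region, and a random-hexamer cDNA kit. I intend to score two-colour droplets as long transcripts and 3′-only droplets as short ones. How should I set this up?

The usual hexamer reaction copies one long RNA into separate cDNAs, so its 3′ piece would be scored as a short transcript. You need one continuous cDNA per RNA.

1. Start with cold, gently extracted RNA with an integrity number above 9.
2. Most importantly, use a single gene-specific primer just downstream of the 3′ amplicon. Reverse transcribe about 500 ng in a tube with SuperScript IV.
3. Dilute until fewer than 20% of droplets are positive, limiting chance pairings.
4. Per 20 µL, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Generate droplets, seal and cycle.
5. Estimate long copies per droplet as −ln(1 − f), where f is the double-positive fraction of all droplets. Divide by droplet volume and correct for dilution.

Both this and one-step workflows can make intact RNA look fragmented, and results vary among labs for unknown reasons. Test full-length DNA, then synthetic RNA checked by electrophoresis. Finally, knock down the long form and confirm that short-form counts hold steady.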